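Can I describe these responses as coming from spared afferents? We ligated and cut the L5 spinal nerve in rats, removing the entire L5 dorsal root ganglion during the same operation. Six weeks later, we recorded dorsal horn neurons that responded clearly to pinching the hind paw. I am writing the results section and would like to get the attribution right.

Yes, you can. That attribution becomes doubtful when L5 is only tied and cut, because its surviving sensory neurons can send axons around the ligature and back to the paw in three to four weeks. You removed the ganglion, which contains those neurons' cell bodies, so there are no L5 afferents left to regenerate, however long you wait. The pinch signal must enter through the remaining roots. Analyze the recordings normally, describe the input as spared, and include the ganglion removal in your methods.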